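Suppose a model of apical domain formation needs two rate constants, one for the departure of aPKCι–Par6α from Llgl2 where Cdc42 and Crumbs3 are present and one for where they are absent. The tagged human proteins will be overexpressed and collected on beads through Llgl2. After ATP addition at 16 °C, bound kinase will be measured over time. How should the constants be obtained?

Begin with what the beads might carry. The likeliest picture, though unproven, is that the stalled complex holds ADP in cells and loses it during isolation.

1. Let a fraction f retain ADP. The remainder bind ATP immediately and dissociate with a fast rate constant, a.
2. Occupied complexes must first shed ADP, with a much smaller rate constant, b, which the regulators would increase.
3. The fraction still bound is then approximately B(t) = (1 − f)exp(−at) + f exp(−bt).
4. When f is small, the curve mainly reports a and says little about regulation. Washed complexes do lose most of their kinase within minutes on ATP alone, so fitting them would make the regulators look dispensable.
5. Raising f toward one gives B(t) ≈ exp(−bt). The essential move is therefore to supply ADP before ATP.

In practice, preload with 10 μM ADP and 10 mM MgCl₂. Start reactions with 100 μM ATP, with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. Sample repeatedly over 15 minutes. ATP alone now frees little kinase, whereas the full mixture frees essentially all of it. Divide kinase signal by Llgl2 signal, normalize to time zero, and fit each curve, checking that one exponential is adequate.

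A good fit doesn't show that b measures ADP departure, because ADP might merely inhibit the kinase while the regulators weaken binding independently. Split one preparation into mock-loaded beads, preloaded beads and beads given ADP and ATP together, matching final nucleotides in the last two. Compare them with and without regulators at 2.5 and 15 minutes. Equal suppression by both ADP treatments points toward ordinary competition.

If only preloading suppresses release and the regulators restore it, use the preloaded fits as apparent rates on beads at 16 °C. Leave the model's values for membranes at 37 °C adjustable, since the effect isn't established there.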